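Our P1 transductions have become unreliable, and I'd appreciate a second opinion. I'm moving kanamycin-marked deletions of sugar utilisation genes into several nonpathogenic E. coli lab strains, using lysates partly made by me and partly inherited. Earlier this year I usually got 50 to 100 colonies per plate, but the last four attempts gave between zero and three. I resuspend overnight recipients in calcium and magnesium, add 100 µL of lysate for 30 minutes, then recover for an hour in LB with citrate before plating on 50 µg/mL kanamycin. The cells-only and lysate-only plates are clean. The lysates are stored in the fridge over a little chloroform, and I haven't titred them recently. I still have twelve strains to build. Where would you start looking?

Start by titring the lysates. My best bet is that they have decayed, since P1 keeps less well than many phages and prolonged storage over chloroform can make that worse. Spot tenfold dilutions on a sensitive strain such as MG1655 in soft agar with 5 mM calcium chloride. You want around 10^9 to 10^10 PFU/mL, and I would replace anything near or below 10^8.

Make a fresh lysate at the same time. Dilute the donor 1:100 in LB with 5 mM calcium chloride and 0.2% glucose, grow until faintly turbid, and add 50 to 100 µL of your best P1vir per 5 mL. Once it clears, usually in one to three hours, shake with chloroform, spin, and refrigerate the supernatant in a clean tube. Then compare old and fresh lysates on a recipient that worked before and one that failed. If fresh lysate rescues both, you have your answer.

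If titres are good but both recipients fail, check the phage dose and reagents. Too much P1 kills transductants, so try 1, 10 and 100 µL per 100 µL of cells. Remake the calcium and citrate, use about 100 mM citrate to stop infection, and include 5 mM in the plates to limit reinfection. Recovering for two hours and plating the whole pellet on 25 to 30 µg/mL kanamycin can also help.

If only certain recipients fail, check their genotypes. Any recA strain, such as DH5α or DH10B, needs RecA supplied from a plasmid, and galU mutants adsorb P1 poorly, which also matters if that is one of your deletions. Lambda Red recombineering is the fallback for stubborn strains.

For the twelve builds, make fresh donor lysates in one batch once the control works. Streak transductants twice on citrate plates and confirm by PCR. MacConkey base with the relevant sugar gives a handy overnight check of the phenotype.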